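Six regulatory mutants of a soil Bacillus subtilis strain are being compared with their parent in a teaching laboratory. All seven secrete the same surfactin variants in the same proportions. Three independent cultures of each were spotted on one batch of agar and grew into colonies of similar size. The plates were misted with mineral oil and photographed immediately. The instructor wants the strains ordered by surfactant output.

Start with how a halo forms. Surfactant leaves the colony, moves outward, and alters the appearance of oil droplets wherever it exceeds some threshold. At a fixed time, we can therefore write width as W = f(Q, M, T), where Q is the amount released, M is mobility and T is the threshold for that material.

When strains make chemically different surfactants, M and T can vary along with Q. An abundant but poorly mobile product may then give a small halo, and the ranking needs a second measurement, the spreading of colony extract drops on Parafilm.

These seven strains release the same molecules in the same proportions onto the same agar. M and T are shared, so the expression reduces to W = g(Q), which rises with Q. Ordering the halos therefore orders the output, and the existing photographs are sufficient.

Measure from each colony edge to its halo edge, average the three cultures, and rank the means. Treat gaps within replicate error as ties. Because g need not be linear, twice the width does not imply twice the surfactin.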